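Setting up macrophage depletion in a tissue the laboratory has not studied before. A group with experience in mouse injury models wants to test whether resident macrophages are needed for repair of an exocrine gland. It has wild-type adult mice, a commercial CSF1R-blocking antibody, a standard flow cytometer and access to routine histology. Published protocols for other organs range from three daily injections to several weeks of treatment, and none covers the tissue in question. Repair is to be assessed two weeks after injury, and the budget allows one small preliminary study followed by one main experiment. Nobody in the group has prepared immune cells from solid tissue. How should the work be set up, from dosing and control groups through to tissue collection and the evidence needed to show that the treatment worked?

Use the preliminary study to establish depletion and recovery, with histology as the main readout because it doesn't depend on a good digest. For a clone such as AFS98, a reasonable start is 400 µg intraperitoneally on alternate days for three doses. With three mice per group, compare isotype against antibody two days after the last dose, and add groups for two further weeks of twice-weekly dosing and two weeks off treatment.

Fix half of each gland for F4/80 or Iba1 staining, with a CD206 or CD163 co-stain. Mince the rest and digest for 30 to 45 minutes at 37°C in 1 mg/ml collagenase with 0.1 mg/ml DNase, practising first on surplus tissue. Count live CD45+ CD64+ F4/80+ cells per milligram using beads, including Ly6C, Ly6G, MHCII and CD206 to reveal spared subsets. Totals mostly reflect the dominant subset, and brief blockade can relatively spare the rarer CD206+ cells in the submandibular gland. That varies between labs and may not apply to your tissue, so check absolute numbers of each subset. Avoid relying on CD115, which the treatment can mask. Aim for at least 80% depletion, with liver as a positive control. If it falls short, extend pretreatment or use PLX5622 chow.

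For the main experiment, randomise to antibody or isotype, each with injury or sham, typically eight to ten per injured group. Include satellite mice to confirm depletion at injury and comparable initial damage. Score repair blind at day 14, ideally alongside secretory function.

Stopping treatment before injury best addresses resident cells, although antibody lingers. Continued dosing also affects recruited macrophages, so it tests macrophages generally.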